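A hasty reader, seeing a brightly dyed preparation of virus-like particles, would call the particles well labelled. Yet cell-derived vesicles that purify alongside them can hold nearly all the dye. The brightness is real, but it belongs to the whole mixture. Any total credited to one ingredient invites this mistake.

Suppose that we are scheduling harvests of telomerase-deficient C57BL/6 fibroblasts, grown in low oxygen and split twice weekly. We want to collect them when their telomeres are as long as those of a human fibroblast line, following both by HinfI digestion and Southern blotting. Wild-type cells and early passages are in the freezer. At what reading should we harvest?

The date hangs on a total, fragment length, and whatever else that contains will be credited to the telomere. In place of vesicles we have subtelomeric DNA, roughly 10 kb in these mice against a few in humans. Wait until the smears align, and the mouse repeats will already be much too short.

Unlike vesicles, this extra material is attached to the target, so estimate it by extrapolation. Load equal amounts of digested wild-type, early and later DNA on one pulsed-field gel. Regress mean fragment length on total telomeric signal, and subtract the zero-signal intercept from each mouse mean. Harvest when that value reaches the human repeat length, corrected with its own offset.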